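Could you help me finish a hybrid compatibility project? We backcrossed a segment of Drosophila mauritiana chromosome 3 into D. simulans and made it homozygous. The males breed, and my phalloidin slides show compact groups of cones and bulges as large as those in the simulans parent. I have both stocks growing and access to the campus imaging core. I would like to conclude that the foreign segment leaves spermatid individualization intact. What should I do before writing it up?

Your main remaining job is transmission electron microscopy. Offspring can come from a subset of cysts, and cones can advance together without sealing off spermatids. Results like yours can conceal complete failure in around half the cysts. The evidence for this is slim and may not carry over to your hybrids, so examine them directly.

1. Decide now how much difference from the simulans parent you will accept as normal. Treat your slides as a screen that left the question open.
2. Rear both stocks together, and have the core cross-section testes from several males of each at two to four days old.
3. Stage before you score, because shared cytoplasm is normal in young cysts. Take central cysts with differentiated mitochondrial derivatives, including an electron-dense major one. It darkens before individualization, so measure how often unfinished parental cysts meet these criteria.
4. Score enclosure. Expect 64 spermatids, each with a membrane around one axoneme and its derivatives. Failure appears as several axonemes in one cytoplasm, often with swollen minor derivatives.
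5. Give cytoplasm removal its own score, as sealed spermatids can keep large cytoplasmic fingers. Active effector caspase staining lingering behind the bulge would support poor clearance, provided your line stains at all.
6. Count each cyst once and report both defective fractions per male. Two or three testes can expose a large defect, but excluding a small one takes more. With no failures in n independent cysts, the 95% upper bound is about 3/n, so reaching 5% takes about 60. Clustering within males makes that optimistic.
7. Check mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, any individualization failure could be secondary.

Write "intact" only if both scores fall within your margin. Until then, say that the males are fertile and cone movement appears normal.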